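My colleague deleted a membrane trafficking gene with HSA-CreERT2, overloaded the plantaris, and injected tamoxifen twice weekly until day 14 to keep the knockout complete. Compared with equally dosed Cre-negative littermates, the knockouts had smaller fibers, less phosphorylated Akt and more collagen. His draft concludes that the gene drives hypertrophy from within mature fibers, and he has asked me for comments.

That conclusion does not yet follow. Differentiating satellite cell progeny activate HSA, so the postoperative injections may have deleted the gene in them, probably before fusion. Defective fusion could explain all three findings.

He should repeat the experiment with five daily doses ending two weeks before surgery and none afterward, confirm deletion in unoperated muscle, and measure returning fiber expression by in situ hybridization. A persisting defect would support him, whereas normal growth with substantial re-expression would be inconclusive. Because the evidence is limited and reports conflict, he should also test sorted, differentiating progenitors for recombination around day 5.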